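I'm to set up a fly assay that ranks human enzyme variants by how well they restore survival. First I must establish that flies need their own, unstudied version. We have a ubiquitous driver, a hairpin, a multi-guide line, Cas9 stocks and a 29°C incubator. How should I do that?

The quick options both end in counting dead flies, and checks with a common weakness can mislead in unison. Two drugs can both understate a fungus's need for their target, possibly because neither inhibits it fully. My error would run the other way: unrelated side effects could each kill flies, leaving my variants nothing real to rescue.

RNAi and somatic CRISPR can both leave adults stuck in the food, and so counted as dead, when nulls are healthy, so I'll use the guides in the germline. I'll sequence two independent frameshifting deletions and count trans-heterozygotes against Mendelian expectations at the assay temperature. If they die, I can build the assay on them. If they live although the reagents kill, I'll put those reagents into the nulls. Continued killing would mean an artifact, and survival would point towards compensation.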